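Long needles can grow in a suspension of drug nanocrystals, probably fed by dissolving fine particles, while the average size barely moves. Light scattering reports the abundant small particles, so you need a microscope to find the rare large ones.

Now take a plant given a virus resistance gene. Its yellowing may nearly vanish while its leaves curl as before, and a combined severity score shows little benefit. In each case, one number conceals a dramatic change in one component.

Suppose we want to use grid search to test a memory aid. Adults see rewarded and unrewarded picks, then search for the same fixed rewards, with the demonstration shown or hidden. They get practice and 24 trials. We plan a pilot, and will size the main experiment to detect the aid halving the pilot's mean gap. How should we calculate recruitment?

Notice that we are building on an average across potentially different kinds of people, and averages spread a concentrated effect thinly over everybody. Participants who change tactics would be our needles, and the rest, like the curling, would mask how sharp that change is. If our aid helps only retention, we could overestimate what it can repair and recruit too few.

Here is what no analogy could tell you. Hiding a demonstration can make a minority of adults copy it exactly, failures and all, even with practice and good comprehension. Nobody knows why.

So classify your pilot participants before calling the gap forgetting. Set aside perfect demonstrations, and count as a copier anyone reproducing the full set on at least half the other trials. Recalculate the gap without them, treating it as a rough guide because hiding affects who copies. Then plan recruitment around that remainder, allowing for the copiers you will also enrol.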